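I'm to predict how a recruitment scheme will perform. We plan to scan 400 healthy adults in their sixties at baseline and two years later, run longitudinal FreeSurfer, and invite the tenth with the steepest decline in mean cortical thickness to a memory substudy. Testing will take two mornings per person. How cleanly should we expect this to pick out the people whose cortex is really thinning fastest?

We'd be ranking individuals on a summary of many measurements. Such summaries repeat nicely, which invites confidence. Yet they also pull people closer together, because someone extreme in one component is usually less so in the rest. The ruler gets finer while the gaps it has to resolve get smaller.

Our gaps are differences in true thinning rate, and across the healthy adult cortex, averaging narrows their variance about as much as it cuts error. Structural change over two years has a reliability of only about a quarter, and thickness from two scans will probably do worse. Many invitees will be ordinary people with unlucky scans, and their normal memory could wrongly suggest that rapid thinning is harmless.

My forecast is that the mean will select about as well as a middling region, perhaps slightly better. To put a number on it, I'll compute S/(S + E/2), taking slope variance S from follow-ups longer than four years with at least four scans, and error variance E from rescans days to weeks apart. I'll use several cohorts for each, since no single dataset fixes the mean's rank. If the values are as low as I expect, I'll recommend selecting after a longer follow-up.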